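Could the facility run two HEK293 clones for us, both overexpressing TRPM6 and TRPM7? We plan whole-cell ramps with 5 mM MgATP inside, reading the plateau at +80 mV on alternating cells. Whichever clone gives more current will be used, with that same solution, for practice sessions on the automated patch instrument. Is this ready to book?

Heavily expressed proteins can escape their normal regulation, which misleads anyone who takes them as a guide to ordinary cells. These channels are a case in point. Overexpressed heteromers reportedly ignore MgATP, whereas native TRPM6 in mouse trophoblast stem cells only raises the IC50 from 1.5 to 3.2 mM. Native recordings must be planned from that curve, which leaves about 30% at 5 mM.

Your clones may well show the unnatural resistance, but you will use the winner under exactly the conditions tested. Whatever makes its current larger counts in its favour. Book the run as written, keep 5 mM MgATP, and choose the clone with the larger plateau.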